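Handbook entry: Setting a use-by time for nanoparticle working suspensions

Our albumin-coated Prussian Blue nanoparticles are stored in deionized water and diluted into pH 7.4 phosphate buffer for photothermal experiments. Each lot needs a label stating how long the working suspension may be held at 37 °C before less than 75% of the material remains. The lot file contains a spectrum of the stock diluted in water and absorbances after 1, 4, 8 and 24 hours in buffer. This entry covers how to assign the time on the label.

The file lacks the most important measurement, which is the absorbance in buffer immediately after mixing. Run a new series that includes it.

On entering pH 7.4 buffer, the particles lose about a fifth of their peak absorbance within seconds, and the peak moves roughly 20 nm toward shorter wavelengths. This is a reversible response to pH. Actual breakdown takes hours. Against the water spectrum, a lot would reach our 75% limit while more than 90% remained, and its use-by time would be far too short.

1. Warm the buffer to 37 °C and blank with it, so that the background matches the samples.
2. Dilute the stock into the warm buffer, mix, and read within a minute. Do this for each replicate separately. The reading is its 100% value, because the pH response is complete and little has yet decomposed.
3. Stay at one wavelength, preferably the peak in buffer near 685–690 nm, so that all readings are comparable.
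4. Take several more readings in the first few minutes. If they fall quickly, extrapolate back to the mixing time and use that value, so that early loss is counted.
5. Continue through 24 hours and check the pH as you go, since drift changes absorbance by itself.
6. Calculate percent remaining as 100 × A(buffer, time t) / A(buffer, time zero), with blanks subtracted.
7. Label the lot with the last sampling time before any replicate falls below 75%. If none does, write 24 hours, because the data support nothing longer.

Do not rescue an old file by applying a flat 20% correction. That figure comes from one formulation, and the step may differ for ours. Keep the water dilution only as a separate stability control. The label rests on absorbance as a proxy for intact material and says nothing about damage before dilution.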